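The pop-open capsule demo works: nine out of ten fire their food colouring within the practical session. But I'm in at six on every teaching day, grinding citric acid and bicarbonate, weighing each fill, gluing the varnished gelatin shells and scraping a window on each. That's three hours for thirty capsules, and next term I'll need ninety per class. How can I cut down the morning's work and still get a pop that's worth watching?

Make the capsules up to three days ahead in dry air, so the morning is just unpacking. Keep your present citric acid, and don't dry it or switch to anhydrous. The monohydrate's water helps drive the reaction, and slower gas gives a weaker pop, probably because the wet window has longer to soften.

Mix, fill and seal at 15 to 19% relative humidity, for example in a nitrogen-purged glove bag with a hygrometer. Let glue and varnish cure fully, then close each class's supply in foil pouches in that same air and heat-seal them. Store at room temperature without silica gel, since desiccant and cold make gelatin brittle.

Next, stop weighing each fill. Buy fine powders, or grind them separately to your present fineness, and mix in bulk at your existing ratio. A 100-hole manual capsule filler will do a class in around half an hour if you fill the bodies level. For part fills, use a scoop cut to size. Weigh ten per batch, aiming for about 5% either side of your target.

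Keep the glue and varnish, because the seal gives you the pop. To avoid scraping, try masking each window with a punched vinyl dot before varnishing, then peeling it off. If that tears the edge, hold a row of capsules in a drilled block and scrape through a template.

Before committing, make thirty and fire ten fresh, ten after a day and ten after three days. Stored ones may fire later. If about nine still pop well within the session, make batches of a hundred per class, but don't count on them keeping for weeks. Otherwise, prepare the shells in advance, then fill and glue the afternoon before.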